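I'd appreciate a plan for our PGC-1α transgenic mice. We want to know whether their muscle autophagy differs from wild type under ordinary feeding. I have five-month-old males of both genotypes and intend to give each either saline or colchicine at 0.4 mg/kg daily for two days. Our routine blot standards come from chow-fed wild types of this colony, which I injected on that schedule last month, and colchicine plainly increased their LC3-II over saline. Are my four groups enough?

Yes, go ahead with those four groups and leave the food in place.

A design like yours runs into trouble where fed animals accumulate no LC3-II after colchicine, because different genotypes may then look alike. This happens in some laboratories, so everyone should check locally. The remedy is to add groups fasted during treatment, since pushing the dose to 0.6 mg/kg risks deaths. Your standards already show the response in the same colony, on the same diet and schedule. You also aren't asking about induced flux, so fasting would burden the animals needlessly.

Use the variation among last month's mice to choose your numbers, remembering that five per group detects only large effects. Inject intraperitoneally at hours 0 and 24, and remove the tibialis anterior at hour 48. Blot transgenics beside wild types, correct for loading, and confirm the wild-type rise as your usual positive control.

Within each genotype, subtract the saline average from the colchicine average. Test the genotype-by-treatment interaction and read it as a comparison of basal flux. Support any difference with vesicle counts by electron microscopy and with LC3 mRNA.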